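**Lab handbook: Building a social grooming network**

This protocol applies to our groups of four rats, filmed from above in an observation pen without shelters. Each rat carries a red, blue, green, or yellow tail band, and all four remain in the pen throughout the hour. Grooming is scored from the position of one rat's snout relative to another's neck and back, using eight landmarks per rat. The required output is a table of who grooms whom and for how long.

Most people would first try multi-animal DeepLabCut. However, it loses landmarks when bodies overlap, even with much more labeling, and grooming bouts vanish with them.

1. Choose a single-animal project (`multianimal=False`), because it predicts every listed point without assembling animals.
2. Enter 32 parts named by band and landmark, such as `red_snout` and `yellow_neck`, so that each coordinate carries its owner's identity. Connect parts only within a rat.
3. Label all four rats per frame, with many contacts, since those frames determine the network. Add roughly 200 frames at a time until held-out accuracy plateaus.
4. On hand-labeled test scenes, both crowded and uncrowded, calculate the fraction of all true points recovered with the right rat, part, and location. This denominator penalizes omissions. Compare against multi-animal mode, because the evidence is thin and mostly from mice.
5. Review jumps and odd body lengths before tabulating bouts, since forced predictions can land wrongly. If false points would harm your table more than gaps, multi-animal mode may be preferable.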